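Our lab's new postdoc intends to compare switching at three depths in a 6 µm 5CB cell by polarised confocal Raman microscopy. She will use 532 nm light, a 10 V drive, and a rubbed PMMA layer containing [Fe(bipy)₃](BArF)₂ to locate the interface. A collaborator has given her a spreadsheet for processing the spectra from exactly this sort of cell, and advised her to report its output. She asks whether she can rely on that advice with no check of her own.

She can rely on the need to correct her data, but the correction itself needs one check. Voltage changes the collected signal unevenly through such a cell, so uncorrected off/on ratios suggest an anchoring contrast that is mostly optical. The spreadsheet should therefore compute R = (S_off/N_off)/(S_on/N_on), taking S at 1605 cm⁻¹ and N at 625 cm⁻¹ from each spectrum. This removes most of the contrast.

The 625 cm⁻¹ band is known to be steady under in-plane rotation of the polarisation. Her field, however, tips molecules out of that plane, and whether the band responds to this is unsettled. Any response would bias R.

Her iron complex provides the test. She should scan through the cell with the field off and on, then integrate both the 625 cm⁻¹ band and the marker's 1486 cm⁻¹ band over depth. If the former changes proportionally much more, she needs to validate another reference. The same scans show whether her three positions are resolved.

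If the reference passes, she should report R at the resolved positions, calling reorientation different only where the gap outstrips the noise.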